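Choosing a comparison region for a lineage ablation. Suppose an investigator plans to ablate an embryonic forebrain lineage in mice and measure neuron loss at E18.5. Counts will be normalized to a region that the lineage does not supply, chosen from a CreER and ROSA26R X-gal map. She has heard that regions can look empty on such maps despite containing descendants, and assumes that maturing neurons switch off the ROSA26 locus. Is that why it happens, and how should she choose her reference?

An empty-looking region can indeed contain descendants, and if ablation depletes the reference, normalization will understate the loss elsewhere. General shutdown in neurons is not the explanation, however, since ROSA26R labels most adult forebrain neurons with suitable drivers. Recombination is the first suspect. Limited, qualitative evidence from Fgf8 and Fgf17 lineages at E18.5 also suggests that ROSA26R misses some neurons that a Tau reporter reveals, for unknown reasons.

Begin by confirming that Cre is active in the progenitors before they generate the neurons of interest. Comparing tamoxifen pulses a day apart is one way to choose the timing. In the Fgf8 lineage, delaying from E8.5 to E9.5 reduces cortical and olfactory bulb label while the septum still stains. Where recombination is weak, removal of a retained neomycin cassette is worth trying. Exclude leaky and ectopic activity with uninduced controls and Cre in situ hybridization.

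Next, test neuronal coverage with the chosen driver at E18.5, because findings vary among laboratories. Immunostain the candidate region and a known target for β-gal and a neuronal marker, using several animals and one lacking Cre. Double-positive cells in the candidate, with none in the control, show that X-gal missed neurons. A poorly labeled target calls for another attempt at timing or efficiency. A well-labeled target does not by itself clear the candidate.

Then cross the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, holding tamoxifen treatment, age and section levels constant. Retain ROSA26R for locating progenitors, which Tau does not show. Because induction is mosaic and varies between individuals, accept a reporter difference only if it recurs across animals and litters.

Reject any candidate with reproducible lineage label by either route. Choose a reference that stays unlabeled in both, describe it as having no contribution detected with that driver, timing and pair of reporters, and use the same induction schedule for the ablation.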